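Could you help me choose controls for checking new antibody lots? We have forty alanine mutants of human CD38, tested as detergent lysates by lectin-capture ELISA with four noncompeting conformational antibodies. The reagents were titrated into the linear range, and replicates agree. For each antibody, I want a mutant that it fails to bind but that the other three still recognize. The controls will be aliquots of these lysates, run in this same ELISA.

You can choose directly from your data. Confirmation on cells becomes necessary when lysate binding is used to claim that a fold tolerates substitution in membranes. Your controls will be used in the very format you measured, so that concern does not arise.

Calculate 100 × (mutant − mock)/(wild type − mock), and keep mutants expressing at least about 40% of wild type. For each antibody, pick one giving below 25% binding while the other three stay above 75%. Aliquot those lysates and run them beside wild type and mock with each lot.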